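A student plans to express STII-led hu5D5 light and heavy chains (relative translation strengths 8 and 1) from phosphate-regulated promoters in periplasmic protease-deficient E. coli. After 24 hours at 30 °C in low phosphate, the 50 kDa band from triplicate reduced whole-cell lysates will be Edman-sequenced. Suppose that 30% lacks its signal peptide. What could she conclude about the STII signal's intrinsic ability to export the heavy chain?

The telling detail is the 8:1 ratio of translation strengths. Both chains carry STII signals and use the same Sec machinery, and the light chain is being made at a much higher rate in the same cells. The heavy chain's signal is therefore being tested while another protein competes for its export route.

Would that competition be large enough to matter? It would need to take up a substantial share of export capacity, which is quite plausible here. Sec capacity is limited, strongly expressed secretory proteins can saturate it, and phosphate starvation drives both chains for many hours. Heavy-chain precursor left waiting can aggregate in the cytoplasm and remain uncleaved. A whole-cell lysate includes that material, so competition would push the processed fraction down. Triplicates would simply reproduce the effect.

She can conclude that about 30% of the accumulated heavy chain was processed under these coexpression conditions, with about 70% remaining as precursor. Because signal peptidase cleaves on the periplasmic side of the inner membrane, STII can evidently direct at least some heavy chain into the export pathway. She cannot conclude that 30% is its intrinsic efficiency, or that it is a poor signal for this chain.

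She should express the heavy chain alone at the same translation strength, then add light chain at increasing strengths. Higher processing without light chain would indicate competition, whereas an unchanged 30% would point to the STII–heavy chain combination itself.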